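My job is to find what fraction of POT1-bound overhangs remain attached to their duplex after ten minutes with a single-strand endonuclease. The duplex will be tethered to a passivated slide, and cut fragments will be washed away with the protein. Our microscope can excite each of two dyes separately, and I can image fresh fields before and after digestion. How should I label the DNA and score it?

Photobleaching could pass for cleavage, but using fresh fields keeps it minimal.

The customary donor at the tip and acceptor at the junction would give me one vantage point on a mobile strand. That misleads when a large separation is read as a straight shape, since the end may bend toward some other site. A POT1-bound tip can approach the duplex interior with only a modest rise in junction FRET.

Such looping may well happen here, but I am counting attached tips. A looped tip and an extended tip both carry a donor, and a severed one washes away. Even if looping affects cutting, that belongs in the survival fraction I want.

I will use the ordinary tip and junction labels, excite each dye in turn, and count acceptor spots that retain a donor, normalising to a mock digestion.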